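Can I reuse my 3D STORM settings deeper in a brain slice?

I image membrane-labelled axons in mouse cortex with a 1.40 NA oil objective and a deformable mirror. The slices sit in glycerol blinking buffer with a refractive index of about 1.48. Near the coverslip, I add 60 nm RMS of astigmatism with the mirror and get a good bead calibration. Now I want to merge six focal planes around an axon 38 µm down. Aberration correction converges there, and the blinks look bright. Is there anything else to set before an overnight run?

**Best answer**

Yes, you need more astigmatism at that depth. Your buffer is close to oil in index, but the small mismatch accumulates over 38 µm. The mirror removes the lower orders of the resulting spherical aberration, and the higher orders that remain make spots rounder. Your bead curve would read those spots as too close to focus, flattening each plane.

Recalibrating at depth would leave you with poor precision. Axial error is roughly the uncertainty in the width difference, wx − wy, divided by its slope against z, so you need to restore that slope.

1. Keep your coverslip curve of wx − wy against z as the target.
2. Simulate the point spread function, preferably vectorially, at each depth d. Include the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where ns is the sample index, ni is the oil index and ρ is normalized pupil radius. Keep NAρ below ns.
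3. Refocus the model and subtract only the modes your mirror corrects. Leaving the higher orders in is essential, since they cause the rounding.
4. Try amplitudes from 60 nm upward, fitting the simulated spots with your usual software. Tabulate the one that best matches the target at each depth.
5. On the slice, measure depth, pre-correct spherical aberration and optimize the mirror on the blinks, for example with REALM.
6. Add the tabulated amplitude and record overlapping planes.
7. Assign z from the matched curve, correct drift and focal shift, and merge.

Before leaving for the night, check that spots stretch in perpendicular directions above and below focus. A known stage step, scaled for focal shift, should give the same shift in z. In a short trial, the axon should look hollow and coincide between planes. Don't borrow anyone else's amplitudes, because they depend on the optics, buffer and corrected modes.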